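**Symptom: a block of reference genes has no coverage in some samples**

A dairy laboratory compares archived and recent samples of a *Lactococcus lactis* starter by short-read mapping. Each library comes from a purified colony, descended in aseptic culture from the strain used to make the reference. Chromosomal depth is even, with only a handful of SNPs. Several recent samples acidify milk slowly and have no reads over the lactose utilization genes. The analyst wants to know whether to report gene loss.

**Diagnosis.** Shared missing genes can signal mistaken identity when reads come from a complex community. In ancient calculus, for instance, apparent *Tannerella forsythia* without prtH and forsylisin may be its sister species, *Candidatus* Tannerella abscondita. Such material needs assembly and clustering by average nucleotide identity before a reference is chosen. Here, each library is a purified descendant of the reference strain, so no unknown relative is contributing reads. The straightforward reading of gene loss is appropriate.

**Action.** Continue with the existing alignments.

1. Locate the genes in the reference. Dairy lactococci commonly carry their lactose genes on a plasmid, which can be lost during subculture.
2. Divide depth along that replicon by median chromosomal depth. Values near zero throughout its unique regions indicate plasmid loss, whereas a bounded gap indicates a deletion.
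3. Confirm by PCR, including the parent strain and a chromosomal target as positive controls.
4. Report the loss as a change within the strain, and restart the working culture from an archived stock that retains the genes.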